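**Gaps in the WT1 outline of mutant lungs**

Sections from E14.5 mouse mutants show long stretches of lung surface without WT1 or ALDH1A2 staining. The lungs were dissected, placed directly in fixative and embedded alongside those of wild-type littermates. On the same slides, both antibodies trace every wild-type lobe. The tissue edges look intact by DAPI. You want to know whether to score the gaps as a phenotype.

Yes, score them. These two markers become unreliable when embryonic lungs spend about a week in air-liquid interface culture, where even controls may lack a proper outline. Your lungs went straight into fixative, and the littermates show the expected pattern, so that concern does not apply. With genotypes hidden, divide the marker-positive surface length by the total intact surface length, average the sections from each embryo, and compare the groups. Report a reproducible decrease as reduced mesothelial marker coverage, since staining alone cannot establish that the cells have gone.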